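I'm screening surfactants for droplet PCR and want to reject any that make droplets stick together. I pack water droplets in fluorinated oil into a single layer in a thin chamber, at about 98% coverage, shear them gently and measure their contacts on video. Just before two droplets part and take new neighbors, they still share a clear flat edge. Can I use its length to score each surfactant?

No, that length alone does not establish sticking. The textbook picture has non-adhesive contacts dwindling until their end junctions touch, yet they can collapse suddenly with roughly one junction width still flat, even under gentle shear.

Run a known non-adhesive control at the same packing, measured at the droplet equators. Over many events, record flat length divided by junction width when rapid collapse begins, and repeat at different frame and shear rates. The one-width baseline comes from just one emulsion system, so establish yours. Test adhesion separately, for example by seeing whether uncompressed pairs stay attached.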